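Read hastily, a list of malaria genes that resist disruption is a list of essential genes. But constructs sometimes fail on dispensable genes too, and in a largely redundant family such failures can make up most of the list. Whenever the sought class is scarce, mistakes on the common class can overwhelm it.

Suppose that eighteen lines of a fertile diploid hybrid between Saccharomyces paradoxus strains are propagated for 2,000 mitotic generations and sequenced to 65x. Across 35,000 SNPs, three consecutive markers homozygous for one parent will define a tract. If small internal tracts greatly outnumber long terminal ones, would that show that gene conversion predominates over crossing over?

Unchanged markers are the equivalent of dispensable genes, and miscalled triplets of failed constructs. Because local errors mimic small tracts far more readily than long ones, they would tilt the ratio towards conversion.

The inference therefore needs checking. In baker's yeast hybrids, runs of fewer than ten SNPs, especially two or three, can be false despite 70x coverage, unique mapping and indel realignment, probably through diploid genotyping error. Suspect as much here, and start by counting only runs of ten or more. Sequence four-spore tetrads from several lines, looking for the 4:0 pattern of real tracts. Recalculate the ratio using the smallest cutoff that excludes every contradicted size class, and assign no mechanism to unconfirmed runs.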